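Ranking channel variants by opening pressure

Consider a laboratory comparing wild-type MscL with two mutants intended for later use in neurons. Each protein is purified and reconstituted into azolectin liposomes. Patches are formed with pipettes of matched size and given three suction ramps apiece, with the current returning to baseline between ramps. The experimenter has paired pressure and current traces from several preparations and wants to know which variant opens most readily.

In patches on mammalian cells, early ramps can evoke partial responses that mask differences between variants, probably because the cytoskeleton resists stretch. There, one repeats suction until full responses appear and compares those.

Liposomes have no cytoskeleton, so that reason for extra cycling is absent and the ordinary analysis applies. Read the pressure at the first channel opening on each ramp, including the first ramp. Average the values within each patch and compare variants across independent patches and preparations. With comparable patch geometry, the lowest threshold identifies the most sensitive variant.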